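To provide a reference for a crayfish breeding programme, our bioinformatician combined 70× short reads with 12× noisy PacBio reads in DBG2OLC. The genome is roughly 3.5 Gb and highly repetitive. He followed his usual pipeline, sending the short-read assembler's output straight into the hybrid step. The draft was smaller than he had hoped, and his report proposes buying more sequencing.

Before buying anything, he should try fewer contigs. They serve as overlap anchors, and collapsed repeats, erroneous fragments and tiny pieces confuse the overlaps. On a depth-versus-length plot, long contigs reveal the single-copy band. He should discard everything outside it or under about 300 bp, also testing a floor that spares heterozygous half-depth contigs. Even sacrificing over a third of the bases can improve both size and N50, since the long reads retain them. This is not widely tested, so he should rerun with `LD 0`, otherwise unchanged, and compare size, N50 and read mapping.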